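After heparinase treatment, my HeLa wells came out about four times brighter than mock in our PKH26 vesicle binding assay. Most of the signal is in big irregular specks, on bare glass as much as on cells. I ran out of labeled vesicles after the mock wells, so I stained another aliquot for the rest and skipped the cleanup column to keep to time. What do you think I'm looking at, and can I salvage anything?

You're most likely looking at PKH26 aggregates. The dye forms particles in salt solutions, and without the column these went into your wells along with free dye. Big specks on bare glass fit that well. Clumped vesicles could contribute, but either way, treatment and labeling batch changed together, so the fourfold difference can't be attributed to heparinase.

To check, take dye without vesicles through the same staining, with and without the column, and add it to cells and empty wells. Specks in the uncleaned dye sample would confirm it. If they appear only when vesicles are present, suspect vesicle clumping.

The mock wells are still useful for choosing dose, but I wouldn't try to rescue the comparison by masking specks. Small dye particles look just like vesicles, and free dye labels cell membranes directly. Any leftover second aliquot can go through the column for a pilot.

For the repeat, label one batch with about 30% extra, clean it all up, and split it between mock and treated wells. Try around 2 µM dye, freshly diluted in Diluent C, and include an identically processed dye control. Bind at 4°C to limit uptake, and confirm digestion with 10E4 staining. If binding depends on heparan sulfate, the signal should fall. It could also rise, since heparan sulfate can hinder vesicle attachment on fibroblasts. That may not hold for HeLa, so check mock and digested pilot wells and set exposure with room for a severalfold gain. Should specks persist after cleanup, switch to a covalent label such as an Alexa Fluor NHS ester.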